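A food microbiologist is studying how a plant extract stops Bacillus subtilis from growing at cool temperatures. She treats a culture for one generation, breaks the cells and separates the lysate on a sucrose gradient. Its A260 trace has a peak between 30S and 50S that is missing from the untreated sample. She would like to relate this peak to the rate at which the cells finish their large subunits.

Begin with the two ways material can reach that position. New subunits can stall, or finished ones can be damaged. Absorbance reports their sum, so peak area alone gives no assembly rate. Even vancomycin, which targets the wall, can leave a roughly 40S particle in E. coli after a generation at 15°C, perhaps through lysis. That evidence is thin, and Bacillus needs its own controls.

Suppose label enters new RNA at rate s, and precursors mature with rate constant k. Labeled precursor P follows dP/dt = s − kP, giving P = (s/k)(1 − exp(−kt)). At early times, P ≈ st.

Now suppose finished particles suffer damage with rate constant b. They hold at most st label, so labeled debris cannot exceed bst²/2. In this simple model, early label favors precursors, while debris lags. Once labeling stops and the inhibitor is removed, productive precursors also transfer their label to mature particles. The procedure follows from these differences.

1. Establish the doubling time and minimum inhibitory concentrations (MICs) at the working temperature. Include vehicle, a wall inhibitor and a translation inhibitor throughout.

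2. Add [14C]-uridine with each treatment. Record counts and A260 at about 1%, 15% and 100% of a doubling. Peaks confined to late samples may be damage.

3. Follow turbidity and RNA release. If cells lyse or the wall control gains a peak, use earlier samples.

4. Test whether the RNA is young by primer extension, comparing immature/(immature + mature) with matching vehicle fractions. Assign the subunit from absolute 16S and 23S amounts.

5. Quantify proteins by mass spectrometry against 15N-labeled ribosomes. Either route can leave proteins missing, so look for bound assembly factors too.

6. Wash, add a 1000-fold excess of unlabeled uridine, and follow label into mature particles for several hours. Chase the vehicle culture too, because s does not drop to zero immediately.

7. Protein shortage also lowers k. Before claiming direct inhibition, verify that bulk translation, cell-free translation and ribosomal protein synthesis persist above the MIC.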